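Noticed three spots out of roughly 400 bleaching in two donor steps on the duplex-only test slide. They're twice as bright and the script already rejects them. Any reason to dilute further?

No. Three in 400 is under 1%, which is a normal level of doubles. Twice the brightness with two donor steps is what you'd expect from two duplexes landing close together or sharing a neutravidin, and your script is already removing them. Diluting would mostly cost you good molecules, so keep this concentration unless doubles climb to around 5% or neighbouring spots start to overlap.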